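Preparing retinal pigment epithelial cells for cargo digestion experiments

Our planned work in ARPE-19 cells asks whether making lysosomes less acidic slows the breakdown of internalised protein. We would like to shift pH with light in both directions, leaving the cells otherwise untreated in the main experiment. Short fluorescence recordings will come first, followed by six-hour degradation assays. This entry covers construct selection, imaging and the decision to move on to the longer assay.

1. Assign lysosome-targeted NpHR3.0 to raising pH and lysosome-targeted ChR2 to lowering it. Do not choose ChR2 as an acid drain. Despite conducting protons, it acidifies HEK293T lysosomes within minutes when V-ATPase is active, whereas the chloride pump NpHR3.0 raises their pH. These directions are known for brief illumination in HEK293T cells and are only the starting point for ARPE-19.

2. Make tag-only controls for each arm, with matching reporters and illumination. Light alone can change fluorescence.

3. Coexpress mCherry-tagged NpHR3.0 with lysosomal pHluorin. Stimulate at 594 nm and image at 488 nm for three minutes. Brightening relative to controls means higher pH.

4. Load the ChR2 arm with 10 µg/ml pHrodo Red dextran for six hours at 37°C, then chase for one hour. pHluorin is unsuitable because its excitation light opens the channel.

5. Activate ChR2 at 488 nm for three minutes. Here brightening means lower pH, so record which reporter each trace uses.

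6. To test dependence on V-ATPase, pretreat separate ChR2 and tag-only dishes with 1 µM bafilomycin A1. This abolishes the acidification in HEK293T cells. An upward drift could come from the drug itself, so do not call it channel leak.

7. Check viability before long exposures. For NpHR3.0, begin with 589 nm light in 80 ms pulses at 5 Hz and 2.15 mW/cm², which HEK293T cells tolerate for six hours. Remeasure pH at the end, since the early direction may not persist.

8. Measure digestion with DQ-BSA. In HEK293T cells, six hours of pulsed light reduces its degradation with NpHR3.0 and increases it with ChR2. Do not substitute cathepsin B or L activity for pH, because the two move oppositely.

9. Attribute digestion changes to opsin activation, since voltage and calcium also shift, and ChR2 inhibits mTOR and induces autophagy. Advance each arm once its pH direction is confirmed against its control.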